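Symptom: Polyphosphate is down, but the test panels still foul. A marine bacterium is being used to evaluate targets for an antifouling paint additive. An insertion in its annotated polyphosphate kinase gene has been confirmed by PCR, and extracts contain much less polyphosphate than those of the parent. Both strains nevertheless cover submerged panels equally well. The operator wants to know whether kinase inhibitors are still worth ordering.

Possible cause: Another copy of the kinase controls attachment. The extract reports the bulk pool, so it can miss an enzyme that makes little polymer but governs the behavior. An inhibitor reaching that copy could work where your insertion failed.

Remedy: Search this strain's genome with the kinase's protein sequence, look for PPK2 enzymes too, and establish which gene carries the insertion. Obtain a mutant of every copy. Put each on panels even if its polyphosphate is normal, since discarding those strains could discard the answer. Match passage histories, and try a combined mutant if all the single mutants attach.

Next, give every strain vehicle or an inhibitor verified against each purified isoform, at a dose that spares growth. The responsible mutant should resemble the treated parent and decline no further, although the assay could detect a further drop. Confirm by complementation.

Limits: Duplicate PPK1s appear rare, phenotypes usually track polyphosphate, and labs report mixed results. Check your own strain. If it has only one enzyme for the reaction, this explanation recedes.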